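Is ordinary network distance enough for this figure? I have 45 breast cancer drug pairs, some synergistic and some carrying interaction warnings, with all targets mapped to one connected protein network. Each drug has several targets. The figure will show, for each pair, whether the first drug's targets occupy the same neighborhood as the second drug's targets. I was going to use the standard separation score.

Yes, use it. Separation misleads when closeness to toxicity genes is interpreted as risk, since synergistic pairs without warnings tend to lie near both toxicity and disease genes. Your figure describes overlap between two drugs' targets, which is exactly what separation measures.

Calculate s = d_AB − (d_AA + d_BB)/2, using mean nearest-neighbor shortest-path distances between and within the two target sets. Exclude self-matches within a set, and give shared targets a between-set distance of zero. Negative values indicate overlapping neighborhoods, and positive values indicate separated ones.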